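When part of a model is imposed wrongly, the adjustable parts shift to make up for it. Consider software that divides a worm's movement into behavioural bouts. Required to treat variation as bell-shaped, it takes a single wild frame as proof that behaviour has changed. The mistake concerns noise, but it emerges as bouts that are far too short.

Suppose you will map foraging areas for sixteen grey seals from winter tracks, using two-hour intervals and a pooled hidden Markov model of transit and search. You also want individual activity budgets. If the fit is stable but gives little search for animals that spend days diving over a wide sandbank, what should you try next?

Again, the form of the model has been settled beforehand, leaving the labels to absorb any mismatch.

| Part | Worm | Seal |
|---|---|---|
| Imposed | Bell-shaped variation | One search state |
| Unprovided for | Outlying frames | Broad searching |
| Recorded as | Switches | Partly transit |
| False conclusion | Bouts are brief | Wide searchers forage less |

The worm model needs a distribution that tolerates outliers, whereas the seal model may need another state. Before reading anything into the budgets, compare it with a pooled model of focused search, broad search and transit, running about 25 starts for each. Name the states in order of increasing step length and straightness. Keep all three if the maps show transit narrowing to fast, directed runs, then check whether the sandbank animals still rank low once focused and broad search are added together.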